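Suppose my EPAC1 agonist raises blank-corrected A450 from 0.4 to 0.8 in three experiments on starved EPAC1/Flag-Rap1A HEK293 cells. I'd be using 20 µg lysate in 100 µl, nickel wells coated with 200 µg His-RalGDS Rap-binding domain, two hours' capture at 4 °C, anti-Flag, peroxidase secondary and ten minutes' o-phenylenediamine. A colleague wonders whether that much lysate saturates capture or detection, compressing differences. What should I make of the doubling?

Your colleague's concern can be sized up from the amounts involved. If Flag-Rap1A makes up roughly 0.1% of the lysate protein, 20 µg contains about 20 ng, or around 1 pmol, of which only a fraction is GTP-bound. A nickel well typically holds on the order of 10 pmol of tagged protein. Your 200 µg coating far exceeds that, so the plate sets the capacity, with the excess removed by washing. Active Rap1 would probably occupy only a few percent of the sites. Expression would have to be roughly ten times higher, with much of the protein active, for capture to flatten substantially.

Detection could also plateau through limiting antibody or substrate depletion. However, 0.4 and 0.8 are comfortably within a plate reader's range, and ten minutes of o-phenylenediamine development giving those values is unlikely to exhaust the substrate. The readings alone do not prove that antibody binding is linear, but nothing here suggests otherwise. More importantly, saturation at either step would shrink a difference. It could not create your increase, and a fully saturated assay would not have doubled.

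Some Flag-Rap1A may also bind nonspecifically, which a buffer blank would miss. With equal loading, this adds a similar amount to both conditions and again makes the ratio slightly conservative.

I would take the result as a real, reproducible increase in Rap1-GTP of about twofold, consistent with your agonist activating EPAC1. Report it as a twofold rise in the Rap1 activation signal. There is no good reason to think 20 µg is too much or to change the protocol. If the precise fold change matters later, running stimulated lysate at 5, 10 and 20 µg would confirm proportionality, but your conclusion does not depend on it.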